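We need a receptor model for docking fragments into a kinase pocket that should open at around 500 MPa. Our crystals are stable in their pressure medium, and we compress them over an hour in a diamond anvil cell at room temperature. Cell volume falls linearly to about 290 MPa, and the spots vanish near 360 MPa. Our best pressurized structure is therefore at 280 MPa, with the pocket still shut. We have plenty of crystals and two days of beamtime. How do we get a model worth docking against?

Get the open structure first, since docking into your present model would sample the wrong state. Your ramp may be scrambling the lattice with mixed conformers. Park a fresh crystal near 240 MPa, two-thirds of the failure pressure, for 12–16 hours, even if its diffraction weakens. Then confirm the pressure, step up to 500 MPa and collect when the cell is steady. Support for this comes from just one protein, so be ready to vary the hold's length or pressure. Dock only once the density shows an open pocket, judged against an ambient structure in the same medium.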